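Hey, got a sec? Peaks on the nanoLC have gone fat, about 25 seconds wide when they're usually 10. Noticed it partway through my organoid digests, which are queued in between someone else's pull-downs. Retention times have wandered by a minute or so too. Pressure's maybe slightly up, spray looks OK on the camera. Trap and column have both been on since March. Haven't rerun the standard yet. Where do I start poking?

My bet is a fouled or worn trap, with the column next. Pause the queue, run a blank and then the standard, and meanwhile find the first run with fat peaks.

- If the standard is broad too, swap the trap and rerun it. If it's still broad, change the column. Bypassing the trap is another quick way to separate the two, if your plumbing allows.
- If peaks are consistently late, or someone recently touched the plumbing, check for a leak or dead volume before using a new column. Remake the fittings, especially after the trap, and run the leak and flow tests. A leak alone would usually lower the pressure.
- If the standard is sharp, suspect overloading or something in the samples. Inject a fifth as much organoid digest. If that sharpens it, load less or clean them up again.

The pull-downs are a handy control. If they stay sharp between your runs, it's your samples. If everything went broad after one injection, look there for detergent or polymer ladders 44 Da apart. Pull-down detergent, stray beads, and organoid lipids or leftover Matrigel can all foul a trap, so clean up the offending set before it meets the new one.

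Restart once the standard is back near 10 seconds, and warn the pull-down owner, since you may both need reruns.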